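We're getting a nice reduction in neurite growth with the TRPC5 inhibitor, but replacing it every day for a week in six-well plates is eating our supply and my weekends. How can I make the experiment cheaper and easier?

Shrink the wells first. Moving from six-well plates at 2 mL to 96-well plates at 100 µL cuts drug use twentyfold per well and leaves plenty of neurites to image.

1. Keep the same coating and cells per square centimetre, use three or four wells per condition, and fill the outer wells with PBS to limit evaporation. If your cells dislike small wells, try 48-well plates at 250 µL.
2. Test whether daily replacement is necessary. Compare it with Monday, Wednesday and Friday changes, each with its own vehicle control. If the effect holds, your weekends are free. For half changes, add medium containing the normal final concentration, since doubling it makes a stable drug accumulate.
3. Fix some wells at 48, 72 and 96 hours. If the difference is already clear, you can dose on Monday and finish by Friday, with less tangled neurites to trace.
4. Freeze single-use aliquots of 1,000-fold stock, and run a short threefold dilution series to find the lowest concentration that gives the full effect.

You can fit all of this into one pilot, with a separate plate for each fixation day and your current schedule as the reference. If the effect really needs a week of daily dosing, trade weekend feeds with a colleague. Save the six-well plates for protein or RNA harvests.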